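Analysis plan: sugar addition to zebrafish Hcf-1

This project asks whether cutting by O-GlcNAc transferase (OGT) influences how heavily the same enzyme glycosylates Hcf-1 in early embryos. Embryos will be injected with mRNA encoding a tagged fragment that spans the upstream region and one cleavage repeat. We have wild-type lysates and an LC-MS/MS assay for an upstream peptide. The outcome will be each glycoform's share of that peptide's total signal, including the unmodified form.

The primary comparison will set wild-type precursor and product against a docking mutant, with the repeat's docking threonines changed to alanine and its glutamate retained. A repeat deletion will provide confirmation. Cleavage-site substitutions will not decide the question, because even conservative ones can lower glycosylation, probably by trapping OGT. Trapping remains a possibility to test in fish.

We will verify that both constructs resist cleavage and that the upstream region binds OGT independently. If all four distributions agree within replicate variation, we will conclude that cleavage contributes little.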